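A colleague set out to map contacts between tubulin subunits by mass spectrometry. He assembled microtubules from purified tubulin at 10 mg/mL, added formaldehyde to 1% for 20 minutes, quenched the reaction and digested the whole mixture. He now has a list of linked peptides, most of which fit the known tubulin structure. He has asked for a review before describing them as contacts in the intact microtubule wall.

The preparation should be repeated with a different reagent. At the strength used for cells, formaldehyde can disrupt purified assemblies and aggregate their subunits within 10 minutes. Agreement with the structure offers little reassurance, because a large majority of links can look correct even in damaged material.

1. Replace the formaldehyde with BS³, dissolved immediately before use in amine-free buffer near pH 7.4. This change matters most, as 1-10 mM can be expected to leave overall shape intact for up to an hour.
2. Calculate molar excess as reagent concentration (mM) × protein mass (kDa) / protein concentration (mg/mL). For the 100 kDa tubulin dimer, 1 mM is a tenfold excess. Begin there for 30 minutes, using less if the protein is diluted, and quench with 20-50 mM Tris, pH 8.
3. Should formaldehyde be essential, limit it to 0.1% for 10-20 minutes and quench with 500 mM Tris, pH 8. Accept severalfold fewer identifications, since longer exposure causes changes too.
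4. Run a pilot time course with an untreated control on a denaturing gel, keeping formaldehyde samples unheated. Take the mildest condition with adequate linkage, and change reagent before raising the formaldehyde dose.
5. Pellet an untreated aliquot and cross-link its supernatant identically to account for unassembled tubulin.
6. Collect small-angle X-ray scattering curves, subtract the corresponding supernatant at matching times, and overlay treated and untreated samples. Reject any condition that smears the oscillations or lifts intensity below about 0.5 nm⁻¹. An upturn proportional to q⁻⁴, where q is the scattering vector, signals large, compact aggregates.
7. Set aside links also identified in the supernatant, then test the remainder against a Cα distance limit of about 30 Å.

Evidence for filaments is narrow, which makes the scattering check necessary, although passing it establishes overall shape only. Neither methanol-free formaldehyde nor glutaraldehyde is an established remedy, and gel filtration should not be assumed to rescue the existing sample.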